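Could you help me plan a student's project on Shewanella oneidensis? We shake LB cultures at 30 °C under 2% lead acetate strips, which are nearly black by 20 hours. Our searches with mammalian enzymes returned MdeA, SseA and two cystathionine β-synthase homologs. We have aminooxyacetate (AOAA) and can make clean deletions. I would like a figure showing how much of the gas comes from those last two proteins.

Design the figure to show an increase. Those two proteins are the cysteine synthases CysK and CysM, which remove sulfide. MdeA supplies most of it, and AOAA raises release even in LB, most likely by disabling CysK.

1. Shorten the exposure, because black controls would hide a rise.
2. Run wild type, ΔcysK and the complemented mutant with and without 50 μM AOAA.
3. Quantify by methylene blue per unit of cell density.

Deletion should also elevate H₂S, with complementation restoring baseline. CysK inhibition has not been measured directly, but little further rise in treated ΔcysK would support it.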